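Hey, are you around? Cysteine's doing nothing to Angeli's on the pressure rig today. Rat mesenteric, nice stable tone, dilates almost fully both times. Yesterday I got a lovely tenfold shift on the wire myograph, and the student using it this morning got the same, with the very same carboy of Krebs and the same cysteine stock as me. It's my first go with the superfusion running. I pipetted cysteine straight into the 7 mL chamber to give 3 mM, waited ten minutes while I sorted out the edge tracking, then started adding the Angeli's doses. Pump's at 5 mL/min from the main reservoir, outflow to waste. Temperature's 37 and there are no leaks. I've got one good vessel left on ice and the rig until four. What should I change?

Your cysteine is almost certainly washing out. At 5 mL/min through a 7 mL chamber, ten minutes is about seven chamber volumes, which takes 3 mM down to a few micromolar before your first dose. On the wire myograph it stays in the bath.

The simplest fix is to stop the superfusion, add cysteine to 3 mM, wait three to five minutes and run the curve in the static chamber. Do that if the chamber heater holds 37 °C and you can keep it gently gassed. Run the control the same way, since the flow has been washing out your Angeli's too.

If you need flow to hold temperature and pH, put fresh cysteine in the reservoir at 3 mM (about 36 mg of free base per 100 mL), check the pH, and allow five minutes after it reaches the chamber. Keep it running throughout the curve. Carry on dosing Angeli's into the chamber with identical timing for both curves, because its half-life is only two or three minutes in warm Krebs.

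If today's vessel is still mounted and holding tone, try this on it first, using a dose that gives about half-maximal dilation. Then mount the last one, sort out the edge tracking before adding anything, and run control, washout and cysteine at matched tone.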